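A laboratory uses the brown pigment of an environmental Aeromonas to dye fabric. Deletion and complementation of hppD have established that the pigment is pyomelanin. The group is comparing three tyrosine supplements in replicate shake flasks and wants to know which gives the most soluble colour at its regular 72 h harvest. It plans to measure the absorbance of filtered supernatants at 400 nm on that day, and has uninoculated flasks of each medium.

The right sampling time follows from where the measured substance sits in the pathway. Cells release homogentisate, which oxidizes, and the oxidation products join into pigment. For the free precursor, the rate of change equals release minus loss. Its concentration rises and then falls once loss overtakes release. For the pigment, the amount present is the sum of everything formed so far, provided that it stays dissolved and is not degraded.

This difference matters when someone uses HPLC to identify the precursor. Homogentisate can be nearly exhausted while the flask is still darkening, so that job requires a sample at first colour.

Here the pathway is already established, and the quantity being measured is the accumulated colour. The reactions that remove homogentisate build the very signal the group wants. The planned 72 h reading is therefore correct, and the work can proceed in the ordinary way.

1. Grow the replicates with the same inoculum, volume, temperature and shaking, and incubate the uninoculated media alongside them.
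2. At 72 h, check that evaporation has been similar, and take equal volumes from all flasks.
3. Remove the cells at 16,000 × g for 10 min and filter the supernatants, so that turbidity does not count as colour.
4. Read each at 400 nm, diluting as necessary to remain within the instrument's linear range. Dilute its matching uninoculated medium identically.
5. Calculate the colour yield as (sample absorbance − medium absorbance) × dilution factor.
6. Compare the mean yields of the three supplements, taking the spread among replicate flasks into account.

The result is a relative measure of soluble colour rather than a mass of pigment, which suits the group's question. Reading at the first tint would mainly show which culture started earliest, and that need not be the one with the most colour on harvest day.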